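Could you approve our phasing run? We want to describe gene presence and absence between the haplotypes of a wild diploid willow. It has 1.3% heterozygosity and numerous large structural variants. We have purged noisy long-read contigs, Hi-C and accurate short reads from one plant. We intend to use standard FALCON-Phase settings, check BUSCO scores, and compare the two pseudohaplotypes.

Please hold off briefly. Your workflow sheds material from particular positions, then judges completeness with markers that mostly live elsewhere. Such a control can look healthy while the target disappears. In crabs, tearing small regions off a hormone-storing organ removes most of one molting hormone, yet an evenly spread control peptide hardly changes.

For you, the torn regions are haplotig ends with no match on the primary contig, and BUSCO's conserved genes are the reassuring control. Genes confined to those ends would vanish from your catalogue, and the willow's haplotypes would seem more similar than they are.

The cut happens because FALCON-Phase passes only the aligned part of each haplotig through mincing. The loss can reach tens of megabases with no error message. In the placement script, give each placed haplotig a start of zero and an end equal to its length, leaving the alignment to position it. Use Merqury to compare the input with both output phases combined; missing k-mers at half the homozygous depth should scarcely increase.

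Also emit unzip-style haplotigs and align those to the phased primary assembly for your comparison. Pseudohaplotypes borrow primary sequence wherever a haplotig is lacking, making those stretches look homozygous.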